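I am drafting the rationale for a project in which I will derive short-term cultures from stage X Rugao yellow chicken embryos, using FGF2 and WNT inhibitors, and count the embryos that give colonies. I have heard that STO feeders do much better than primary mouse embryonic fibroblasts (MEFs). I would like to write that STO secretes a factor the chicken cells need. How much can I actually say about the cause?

I can firmly attribute the gap to the feeder, but I cannot claim a secreted factor. MEFs may be inherently unsuitable, or particular preparations may be weak. Comparing my batch with STO would test that batch without revealing a mechanism.

I will write: "Under these conditions, most or all embryos give stem-like colonies on STO, against roughly one in ten on primary MEFs. The basis of this difference is unknown." I will derive on inactivated STO and plan for about six passages.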